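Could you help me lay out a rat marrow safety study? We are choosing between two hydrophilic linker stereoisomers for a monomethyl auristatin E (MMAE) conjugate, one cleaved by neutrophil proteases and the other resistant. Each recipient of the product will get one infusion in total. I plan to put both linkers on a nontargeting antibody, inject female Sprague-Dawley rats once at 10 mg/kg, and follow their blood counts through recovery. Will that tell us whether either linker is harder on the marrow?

Yes. A design like yours misleads when it is used to predict a course of treatment. Linkers of this kind can look alike a week after the first injection, yet the sensitive one depletes marrow far more after four weekly doses. Your recipients get only one infusion, so injury from repeated dosing cannot arise, and your study matches the intended use.

1. Prepare both conjugates on the same antibody at about four drugs each, and confirm similar hydrophobicity.
2. Verify the cleavage difference using versions loaded with eight drugs per antibody. Incubate them at 500 ng/µL with 10 ng/µL neutrophil elastase or proteinase 3 for 2 hours at pH 7.5 and 37 °C, then analyze them by mass spectrometry.
3. Hold fluorescently labeled conjugates in plasma for 96 hours at 37 °C. Size-exclusion chromatography should show similar amounts of high-molecular-weight material. This matters for you because stronger plasma binders tend to cause a deeper early fall in reticulocytes.
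4. On day 1, give vehicle or either conjugate at 10 mg/kg intravenously, with five or six rats per group.
5. Sample plasma to confirm comparable antibody exposure and to measure unconjugated MMAE.
6. Count reticulocytes and neutrophils four and seven days after the injection. Keep the earlier bleed, since a count at one week alone could miss a dip that has already rebounded.
7. Continue weekly counts until any fall has recovered, then grade myeloid and erythroid cellularity in sternum and femur.

Compare each conjugate with vehicle for the depth of any decline, its duration and the completeness of recovery. Similar profiles would support similar marrow tolerability for one administration at this dose, which is the claim you need. Go ahead with the single injection and follow it through recovery.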